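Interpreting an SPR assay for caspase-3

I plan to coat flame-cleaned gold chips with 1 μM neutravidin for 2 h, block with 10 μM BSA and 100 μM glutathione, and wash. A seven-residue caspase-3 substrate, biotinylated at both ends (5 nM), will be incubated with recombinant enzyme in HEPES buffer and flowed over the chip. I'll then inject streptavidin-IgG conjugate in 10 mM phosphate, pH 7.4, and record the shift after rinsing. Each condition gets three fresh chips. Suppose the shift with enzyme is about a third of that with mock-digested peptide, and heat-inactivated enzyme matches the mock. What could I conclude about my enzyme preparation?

Following the peptide shows where the signal comes from. An intact molecule binds neutravidin through one biotin and offers the other to streptavidin-IgG, whose large mass produces the shift. Cleavage gives two fragments with one biotin each. Both can bind the chip, but neither then has a biotin left to capture the conjugate, so digestion lowers the signal.

Intact peptide could also go undetected if both its biotins bound the surface. Seven residues give limited reach, though, and any such loss applies equally to the mock digest. The larger mock signal shows that enough free ends remain, so this affects sensitivity without explaining the difference.

At 5 nM, peptide could instead be lost by adsorption to tubes or to added protein, or be displaced by free biotin in the enzyme preparation. These effects would have to remove much of the binding to mimic the result. The heat-inactivated sample contains the same protein, buffer components and heat-stable biotin, yet matches the mock, which argues strongly against them. Simple sequestration by native enzyme is also unlikely, since caspase-3 turns over its substrate and releases the products.

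Finally, the cleaved fragments compete with intact peptide for surface sites, and some conjugate may stick nonspecifically in the low-salt buffer. Neither would create an enzyme-dependent drop without cleavage, but both can make the shift nonlinear with the amount of intact peptide.

The preparation therefore contains heat-labile activity that cleaves the caspase-3 substrate, and for a recombinant preparation the straightforward reading is that the caspase-3 is active. A shift of one third indicates substantial digestion, although it need not mean that exactly two thirds was cleaved. Quantifying activity would require calibration with intact and cleaved peptide mixtures and a time course, while blocking with Ac-DEVD-CHO would further confirm that the activity is a caspase.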